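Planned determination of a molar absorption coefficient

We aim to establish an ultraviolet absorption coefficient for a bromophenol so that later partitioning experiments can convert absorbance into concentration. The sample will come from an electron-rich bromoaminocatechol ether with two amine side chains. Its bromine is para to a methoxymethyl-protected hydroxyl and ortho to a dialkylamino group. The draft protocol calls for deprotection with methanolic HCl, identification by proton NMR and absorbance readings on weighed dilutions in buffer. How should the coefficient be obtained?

The sample will be deprotected with HBr. Methanolic HCl converts part of this substrate to the debrominated phenol and part to the chlorophenol, so the coefficient would describe a mixture. The chlorophenol shares the bromide's aromatic splitting and could pass NMR inspection.

We will cool the substrate in methanol, initially about 0.1 M, to −60 °C and slowly add 4 equivalents of acetyl bromide, allowing for the exotherm. After stirring for 30 minutes cold and 12 hours at room temperature, we will evaporate under vacuum. For this compound, the procedure gives about 95% purity or better, which leaves room for slight debromination.

Elemental analysis will establish the salt composition before any concentration is calculated. The substrate gives a trihydrobromide, about 243 g/mol heavier than the free base. Ignoring that mass would overstate concentrations and understate the coefficient.

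Each concentration will be calculated as mass divided by the salt's formula weight and the solution volume. We will report the slope of absorbance against concentration, divided by path length, at the buffer's pH.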